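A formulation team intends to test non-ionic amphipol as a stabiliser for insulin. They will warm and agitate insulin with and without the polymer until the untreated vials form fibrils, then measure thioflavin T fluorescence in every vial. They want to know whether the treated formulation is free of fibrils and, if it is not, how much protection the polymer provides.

Question 1. Would low fluorescence show that the treated insulin has no fibrils?

It would not. Aβ42 monomer in an eightfold mass excess of this polymer at pH 9.0 gives little signal while forming plenty of visible fibrils. That behaviour is known for Aβ42, and is something to check for with insulin.

Question 2. What should the team do with a dim vial?

They should examine it beside an untreated one by electron microscopy. They can adsorb diluted sample on a glow-discharged carbon grid, stain with uranyl formate, and search several fields for fibrils. Small spheres may simply be empty polymer particles.

Question 3. If fibrils appear, can they still report partial protection?

They need a dye-free measurement first. Weak fluorescence could reflect dye interference or less fibril, and grids do not measure mass. Centrifugation followed by HPLC of total and supernatant insulin is a reasonable but unproven option, provided that preformed fibrils pellet in polymer and fresh insulin stays dissolved. The team should report protection only if the amount of aggregated insulin falls.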